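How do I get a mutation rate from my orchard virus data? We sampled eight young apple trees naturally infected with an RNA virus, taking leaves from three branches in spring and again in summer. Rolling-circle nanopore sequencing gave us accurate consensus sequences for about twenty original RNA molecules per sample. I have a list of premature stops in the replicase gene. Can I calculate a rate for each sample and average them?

Work by tree. A stop found on two branches, or in both seasons, most likely arose once and spread. Intact genomes may supply the protein it lacks. Averaging samples counts that event repeatedly, even if you remove duplicates within each sample.

Before merging anything, screen for editing or other hotspots by looking for an excess of one substitution in a particular context. The same stop in many trees also suggests a hotspot or a nanopore artifact. Analyse such sites separately, merging only with evidence of common ancestry.

For the rest, pool each tree's samples and score each single-base stop once per position, substitution and founder lineage. Add these across trees for N. With about 120 molecules per tree and ordinary error rates, you will lose almost no independent events. That would not hold for deep sequencing.

Obtain T by summing possible stop-creating changes at retained sites over all molecules, identical or not. Assuming equally likely substitutions, use 3N/T with an exact Poisson interval. Publish the repeats and unmerged value too. Inherited singletons and library errors can still bias it upward.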